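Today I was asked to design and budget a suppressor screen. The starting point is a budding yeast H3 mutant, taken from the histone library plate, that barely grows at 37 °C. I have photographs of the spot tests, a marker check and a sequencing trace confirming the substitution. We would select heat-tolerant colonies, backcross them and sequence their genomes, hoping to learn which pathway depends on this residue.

Everything in this budget assumes that the substitution causes the heat sensitivity, and so far I only know that one stock has both. If a secondary mutation is responsible, I'll spend months finding its suppressors. If the stock has become diploid, recessive suppressors will be hidden, and it will still mate, leaving me with triploids and dead spores at the backcross.

So the first expense is flow cytometry alongside known haploids and diploids. The more important one, whatever that shows, is a new starting strain. I'll integrate the marked allele in place of a differently marked H3-H4 deletion in a clean haploid, confirm it by flanking PCR and sequencing, and bring in the other locus deletion by crossing. A wild type gets built alongside. Several independent isolates will be checked for ploidy, frozen at once, and tested at 30 °C and 37 °C.

If sensitivity returns and tracks the allele through tetrads, I'll screen those isolates. If it worsens, I'll reset the selection temperature. If it vanishes, the screen waits, although that alone won't tell me why.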